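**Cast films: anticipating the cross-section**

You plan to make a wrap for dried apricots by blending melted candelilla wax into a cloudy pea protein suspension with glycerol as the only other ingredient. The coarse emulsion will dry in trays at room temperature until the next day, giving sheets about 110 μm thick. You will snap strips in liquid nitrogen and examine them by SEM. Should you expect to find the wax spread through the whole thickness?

Expect SEM to show globules in a compact matrix without layers, but do not take that as proof of dispersion. Such pea protein and candelilla films show three layers when stained sections are viewed by differential interference contrast (DIC). Some wax probably moves to the air side. The bottom layer could be wax-rich or could be settled protein carrying some wax.

To check your wrap:

1. Stain the wax with Sudan Red III before emulsifying, and also cast a lipid-free control.
2. Mark the air sides, section both films alike, and view them by DIC at 200×.
3. Check evenly thick sections in bright field. Bands redder than the core suggest extra wax. Bands that are no redder, especially if the control shares them, point to settled protein or an edge effect.
4. Compare several areas of each face with the control by SEM, seeking porous patches above at 1000× and irregular particles below at 2500×. Texture alone cannot identify wax.

Report probable enrichment wherever a band is redder. Call the wax dispersed if the stain is even and neither face looks coated.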